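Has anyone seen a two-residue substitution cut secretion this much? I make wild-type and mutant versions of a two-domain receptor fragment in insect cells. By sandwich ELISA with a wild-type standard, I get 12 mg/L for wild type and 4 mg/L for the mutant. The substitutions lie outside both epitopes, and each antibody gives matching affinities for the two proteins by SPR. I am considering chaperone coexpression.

A sandwich signal depends on how well the detector binds protein that is already captured. Your SPR runs tested one antibody at a time, so they missed that step. Capture can alter a distant domain, possibly differently in your mutant, even with both epitopes intact. That explanation is unproven, but miscalibration can be large enough to produce your threefold gap while preserving dilution linearity.

Purify some of each protein from your insect cultures and quantify both by A280. Titrate them together in blank conditioned medium, fit four-parameter logistic curves and check parallelism. For the mutant, work out r = concentration read from the wild-type curve / known concentration.

If r stays near one third across dilutions, your 4 mg/L is really about 12. If it is near one, the deficit stands. Read future mutant samples against purified mutant, and verify spike recovery at about five levels on several days.

Should purification be impractical, compare bands on a stained gel. Try chaperones only if the shortfall survives.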